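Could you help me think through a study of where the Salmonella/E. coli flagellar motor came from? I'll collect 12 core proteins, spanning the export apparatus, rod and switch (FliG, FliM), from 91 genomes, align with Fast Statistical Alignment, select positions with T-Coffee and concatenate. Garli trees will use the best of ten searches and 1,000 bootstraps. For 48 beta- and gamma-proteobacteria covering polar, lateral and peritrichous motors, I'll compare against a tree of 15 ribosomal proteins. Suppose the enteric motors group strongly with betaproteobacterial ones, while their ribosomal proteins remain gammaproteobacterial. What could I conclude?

My first thought is whether fast evolution of FliG and FliM in lateral motors could distort the tree. They are only two of twelve proteins, though, and poorly aligned positions are filtered out. Long-branch attraction would also tend to pull the lateral motors together or towards the outgroup, rather than specifically join enteric and betaproteobacterial motors. I think it unlikely to explain this result, and dropping those two proteins is an easy check.

I would also consider ancient duplication followed by differential loss, since some bacteria carry two flagellar systems. That would require the enteric type to have been lost repeatedly across the intervening gammaproteobacterial lineages. With polar and lateral systems both sampled, this is possible but less economical than transfer.

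I would conclude that the enteric core motor has a different history from its host, most likely because an ancestor of Salmonella and E. coli acquired it horizontally from a betaproteobacterial lineage. That direction is best supported if enteric motors nest within the betaproteobacterial ones, whereas a sister relationship leaves the donor less certain. I would confirm that individual gene trees broadly agree and that an approximately unbiased test rejects the vertical-inheritance topology.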